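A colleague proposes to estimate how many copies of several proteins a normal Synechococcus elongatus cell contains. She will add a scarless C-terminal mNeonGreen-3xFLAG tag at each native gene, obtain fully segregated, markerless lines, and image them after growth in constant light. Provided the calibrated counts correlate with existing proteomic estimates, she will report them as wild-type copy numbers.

The correlation cannot justify that last step, because a shared shortfall leaves it intact. With this organism, tag and lighting, some proteins, and possibly many, fall to around half their native abundance. Wherever precision matters, she should compare matched, replicate tagged and wild-type cultures on dilution blots, using antibodies to the native proteins and normalizing to total protein. She should then divide each count by its tagged-to-wild-type ratio, unless that is near one. For the rest, she should report doubled counts as preliminary, with bounds stretching from the raw count to well above double.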